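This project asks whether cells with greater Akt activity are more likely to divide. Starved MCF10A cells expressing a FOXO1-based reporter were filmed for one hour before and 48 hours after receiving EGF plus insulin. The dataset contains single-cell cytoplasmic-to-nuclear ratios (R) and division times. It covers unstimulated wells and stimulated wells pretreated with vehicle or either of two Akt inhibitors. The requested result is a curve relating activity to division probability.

**Window.** We will exclude the initial peak from the predictor. For about an hour, part of the reporter's export is independent of Akt and survives baseline correction. A model using that peak could credit Akt with another pathway's relationship to division.

**Validation.** For each inhibitor, we will compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), using population median changes from baseline. Frames become eligible once both curves remain near zero. A brief rise followed by suppression will not count as drug failure. Inhibited cells should subsequently score around or below unstimulated cells.

**Predictor.** Because saturation can hide differences for 4-8 hours, we will use each cell's median R over 8.5-40 hours, provided this interval passes validation. Traces will end 75 minutes before the mitotic drop to exclude morphological effects. Cells left without eligible frames will be reported separately.

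**Model.** We will fit a logistic regression of division on this score in stimulated vehicle cells, accounting for clustering by well. We expect considerable overlap between dividers and non-dividers and will interpret any trend as an association.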